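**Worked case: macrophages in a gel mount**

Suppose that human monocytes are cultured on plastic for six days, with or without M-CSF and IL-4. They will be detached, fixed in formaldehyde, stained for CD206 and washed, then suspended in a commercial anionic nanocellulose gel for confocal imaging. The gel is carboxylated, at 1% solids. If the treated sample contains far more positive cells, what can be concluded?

A material has been picked by its general class, with no attention to the exact surface group. That can matter whenever cells respond to their surroundings, because similarly charged surfaces need not have similar effects. Living monocytes kept in nanocellulose become about 80% CD206-positive with phosphate groups, but only 40% with carboxylate and 25% with sulfate.

Although its mechanism is unknown, that difference requires cells able to change their expression. These cells are fixed and stained before they touch the gel, which merely holds them still.

The higher fraction can therefore be attributed to the cytokine treatment. Mount both samples in the carboxylated gel, image them with identical settings and count as usual.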